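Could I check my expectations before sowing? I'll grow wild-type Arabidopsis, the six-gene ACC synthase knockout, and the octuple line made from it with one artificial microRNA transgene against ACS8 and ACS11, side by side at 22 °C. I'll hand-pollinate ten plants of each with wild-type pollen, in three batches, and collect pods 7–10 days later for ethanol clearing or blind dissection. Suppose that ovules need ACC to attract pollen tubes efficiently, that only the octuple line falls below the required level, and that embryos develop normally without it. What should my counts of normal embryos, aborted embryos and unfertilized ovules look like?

Because every cross uses wild-type pollen, differences should come mainly from the mother plant or her ovules. An ovule that never attracts a tube stays small and shrivels without an embryo, whereas one that is fertilized should, on your assumptions, develop normally.

The artificial microRNA could silence an unintended gene, or its insertion could disrupt one, and the six-gene parent controls for neither. To change the pattern, though, that accident would have to substantially impair female fertility or seed development. This is possible, but nothing here suggests it, and the wild-type paternal genome would cover most recessive embryonic defects. It matters more for later proving that ACC is responsible, when an independent line or ACC rescue would help.

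Very early abortions could also be mistaken for unfertilized ovules. By 7–10 days, however, most aborted seeds will have enlarged before collapsing, and clearing lets you check doubtful ones for an embryo or endosperm, so misclassification should be small.

Expect wild type and the six-gene knockout to look alike, with mostly normal embryos, few abortions and a small background of unfertilized ovules from hand-pollination. The octuple line should have fewer normal embryos and correspondingly more unfertilized ovules, while abortions remain a similarly low fraction of fertilized ovules. Your assumptions don't fix the size of that shift, and reduced attraction need not give a 1:1 ratio. Record proportions per pod as well as counts, in case total ovule numbers differ.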